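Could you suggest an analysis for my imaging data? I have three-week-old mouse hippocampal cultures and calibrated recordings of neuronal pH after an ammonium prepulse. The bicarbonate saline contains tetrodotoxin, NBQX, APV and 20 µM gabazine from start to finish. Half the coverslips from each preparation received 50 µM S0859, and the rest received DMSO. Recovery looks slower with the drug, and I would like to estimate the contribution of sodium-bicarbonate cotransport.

You can compare the two groups directly. The usual worry with S0859 in neurons is that 50 µM can also block GABA-A responses, which confounds anything that depends on those receptors, including network activity. Your assay measures transport with gabazine present throughout, so the receptors are already blocked in both groups and that action should not explain the difference.

First, choose a narrow pH window that the recoveries in both groups pass through, and fit each neuron's slope within it. Matching pH is the most important choice here, because recovery rate depends on how acidic the cell is. Use the same rules in both groups to exclude cells with dye loss or unstable baselines.

Next, average by coverslip, and calculate 1 − rate_S0859/rate_DMSO for each culture preparation. Report the mean and its confidence interval across preparations.

Describe this as the S0859-sensitive fraction of recovery. It is a reasonable pharmacological estimate of the cotransporters' contribution, although it does not tell you which isoform is responsible.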